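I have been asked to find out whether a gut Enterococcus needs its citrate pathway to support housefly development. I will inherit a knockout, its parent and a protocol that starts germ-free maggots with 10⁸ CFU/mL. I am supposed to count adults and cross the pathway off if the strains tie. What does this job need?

A tie wouldn't convince me. E. coli fatty acid degradation mutants tie with their parent in Aedes at that dose, yet give fewer adults from small inocula despite colonising normally. All those added cells presumably supply compensating metabolites. My maggots might be no different.

I'll compare both strains at 10³ CFU/mL too, going higher only as far as the parent needs. I'll plate the inocula and count bacteria in food and larvae to catch poor establishment. Citrate stays on my list unless the low-dose confidence interval also excludes a worthwhile difference.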